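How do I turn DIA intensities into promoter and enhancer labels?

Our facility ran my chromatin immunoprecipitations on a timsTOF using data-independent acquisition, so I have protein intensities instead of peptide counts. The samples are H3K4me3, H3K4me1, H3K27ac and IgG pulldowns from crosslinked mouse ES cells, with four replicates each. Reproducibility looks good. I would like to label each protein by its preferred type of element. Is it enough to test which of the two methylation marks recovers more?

That is a useful start, but flag all PRC1 and PRC2 subunits as unreliable before you test anything.

Whatever the instrument, recovery depends on the marks across everything a protein occupies. PRC2 binds bivalent promoters, yet extends through surrounding chromatin where H3K4me3 and H3K4me1 can be similarly low. Expect Suz12, Ezh2, Jarid2 and Mtf2 to be almost tied, with a small H3K4me1 lead that produces false enhancer labels. PRC1 can land on the promoter side, so the narrow gap is more predictable than its sign. A small p-value will not help, nor will agreement among subunits, because you keep sampling the same chromatin.

I would proceed like this.

1. Average the replicates on a linear scale, and keep proteins at least fivefold above IgG.
2. Calculate H3K4me3/H3K4me1. Provisionally assign promoter above 1 and enhancer below 1, leaving the ratio visible.
3. Apply the Polycomb flag regardless of ratio, and read those enhancer assignments as possible occupancy around repressed promoters. Label other close results ambiguous, since a tie need not mean binding to both elements.
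4. Rank the activity of the bound regions roughly as H3K27ac / max(H3K4me3, H3K4me1), using only well-detected proteins. The floor for emPAI is about 0.1, but you will need your own for intensities. Low activity plus a near tie fits repressed promoters without proving them.
5. For proteins with ChIP-seq data, correlate their binned signal with each mark. View both marks over the whole bound region and several kilobases on either side.
6. Set your near-tie cutoff from the margins of the incorrect assignments. Report promoter and enhancer accuracy separately, both including and excluding Polycomb.

Do make those last checks, because the supporting evidence is limited to emPAI data from one cell line and protocol, and provides no universal cutoff. Other proteins that spread around weak promoters might behave similarly, though that is untested. Remember too that real enhancer binders often occupy promoters as well.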